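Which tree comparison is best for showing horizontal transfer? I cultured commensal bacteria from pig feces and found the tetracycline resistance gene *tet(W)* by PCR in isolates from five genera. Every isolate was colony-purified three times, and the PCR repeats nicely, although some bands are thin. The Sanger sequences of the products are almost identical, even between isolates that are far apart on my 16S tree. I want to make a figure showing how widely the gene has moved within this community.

Most people would start by setting the gene tree beside the 16S tree and reading the disagreements as transfers. However, a little DNA from the same source in otherwise negative isolates would produce exactly your pattern of nearly identical sequences in unrelated hosts. You need to establish each host before comparing trees.

Your checks have not done that. PCR can repeatedly detect template at a thousandth of carrier levels or far less, such traces can persist through five rounds of colony purification, and Sanger sequencing reads their products perfectly well. Measure how much gene there is per genome.

1. Prepare DNA from an early purified culture of every positive isolate.
2. Using equal inputs, run replicate qPCRs for *tet(W)* and a single-copy chromosomal reference, with reference primers suited to each genus. Include a verified carrier, a noncarrier, and an extraction blank.
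3. Examine melting curves, and get each assay's amplification factor from E = 10^(−1/slope), using Cq plotted against log10 template.
4. Calculate R = E_target^ΔCq_target / E_reference^ΔCq_reference, subtracting the isolate's Cq from the carrier's each time. Where you lack a suitable carrier, use quantified standards and divide target copies by reference copies.
5. Look for groups on a log plot. Ratios near 1 support carriage, and plasmids can push them higher. Ratios around 0.001 or less are traces. Retest several colonies from intermediate isolates for mixture or gene loss.
6. Repeat the measurement over about five passages to see whether the level holds.
7. Sequence representative and ambiguous genomes, checking both assemblies and raw reads. Expect recognizable flanking sequence and coverage similar to or above the chromosome's.

The numerical boundaries are only guides, and there is too little evidence to predict how many of your positives will survive. If you have few isolates, go straight to genome sequencing, which also supplies the flanking regions useful for a transfer argument. Build the figure from confirmed carriers only.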